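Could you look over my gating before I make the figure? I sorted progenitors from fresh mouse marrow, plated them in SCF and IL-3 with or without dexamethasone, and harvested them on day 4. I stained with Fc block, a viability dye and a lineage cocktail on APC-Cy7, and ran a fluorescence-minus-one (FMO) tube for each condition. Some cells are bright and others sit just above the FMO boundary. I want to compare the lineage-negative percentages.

A hasty analysis might dismiss those dim cells as background and raise the gate, overstating your lineage-negative fraction. That worry belongs to IL-3 cultures about two weeks old or more, when accumulating mast cells bind antibodies nonspecifically and call for isotype gating and heparin. You harvested on day 4, before mast cells are expected, and dim staining is consistent with cells beginning to differentiate. Go ahead with your FMOs. Select live single cells, set each condition's boundary at the upper edge of its own FMO, and compare the percentages below it.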